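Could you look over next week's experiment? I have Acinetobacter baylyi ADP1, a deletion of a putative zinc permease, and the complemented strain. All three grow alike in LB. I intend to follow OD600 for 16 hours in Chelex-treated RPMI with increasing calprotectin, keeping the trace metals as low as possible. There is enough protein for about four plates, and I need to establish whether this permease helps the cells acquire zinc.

Give your main series 25 µM final MnCl₂ and leave zinc out. Calprotectin withholds manganese too. With everything scarce, wildtype stalls despite its working permease, and the difference you want can vanish.

1. Spend one plate checking doses, timing and manganese tolerance. The supporting evidence is narrow, and other labs report mixed outcomes.
2. Alongside manganese, supplement the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄.
3. Combine four volumes with one of calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, spanning 0–400 µg/mL.
4. Dilute overnight cultures 1:20 into unsupplemented Chelex-treated RPMI. After an hour, inoculate wells at 1:50.
5. Include controls with neither metal, 25 µM zinc alone, and both.
6. Examine the curves, then divide OD at 10–12 hours by that of the same strain and medium without protein.

Look for a deletion strain that lags with manganese alone and recovers with zinc. Confirm in LB with 10–25 µM TPEN, including zinc rescue and your complemented strain.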